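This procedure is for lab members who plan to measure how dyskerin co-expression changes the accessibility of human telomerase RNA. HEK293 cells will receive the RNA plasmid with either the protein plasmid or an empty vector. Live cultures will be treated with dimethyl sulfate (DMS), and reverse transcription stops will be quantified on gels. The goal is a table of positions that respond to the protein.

Most people would begin by masking everything except A and C. That loses reproducible U stops, which in this system often coincide with pseudouridine, probably because it reacts more readily with DMS. Results differ between labs, so always complete steps 4 to 7 on your own RNA.

1. Record U and G stops above the untreated control in at least three experiments, to exclude background. Compare the uridines with known modification sites.

2. Include these bands in the comparison, because a protein partner can weaken or erase them. Flag changes of 1.5-fold after normalization, without claiming direct contact.

3. Use only A and C for folding restraints, as a precaution.

4. Prepare cellular RNA with and without the carbodiimide CMCT, plus a CMCT-treated unmodified transcript. The controls reveal natural stops and CMCT stops unrelated to modification.

5. Mix 20 µl of total RNA (30 µg, never exposed to DMS) with 80 µl of denaturing buffer (7 M urea, 4 mM EDTA, 50 mM bicine, near pH 9) and 20 µl of 1 M CMCT. Incubate at 37 °C for 10 minutes to form adducts.

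6. Precipitate, then incubate in 50 mM sodium carbonate, 2 mM EDTA, pH 10.4, at 37 °C for four hours. This clears G and U while pseudouridine stays tagged. Perform primer extension, and suspect incomplete stripping if G and U stops are widespread.

7. Score a stop unique to CMCT-treated cellular RNA as a probable pseudouridine. Consider local environment where none appears, and leave any stop shared with a control unassigned.

8. Do not call a U unmodified because it lacks a DMS band. Expect DMS to miss about a fifth of CMCT-positive sites.

Enter reproducible U stops in the table as possible pseudouridines, and withhold structural interpretation until step 7 is complete.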